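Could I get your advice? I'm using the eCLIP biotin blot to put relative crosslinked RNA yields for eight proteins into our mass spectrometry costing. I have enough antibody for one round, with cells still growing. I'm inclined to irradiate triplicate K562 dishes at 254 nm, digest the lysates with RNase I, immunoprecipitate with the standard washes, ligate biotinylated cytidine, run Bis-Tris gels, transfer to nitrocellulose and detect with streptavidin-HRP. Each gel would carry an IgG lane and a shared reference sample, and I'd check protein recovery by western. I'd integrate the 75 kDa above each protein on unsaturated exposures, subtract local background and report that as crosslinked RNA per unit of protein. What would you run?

The blot detects biotin at a given position, and your plan does not yet show that the signal depends on crosslinking. Standard eCLIP washes are not fully denaturing, so tightly bound RNA can survive to be labeled, and some could remain on the membrane within your window. Label associated with protein could contribute too. IgG would miss anything brought down specifically by the target, and local subtraction would not remove a lane-specific smear. I can't predict how large this background will be, but it could differ enough among eight proteins to reorder them. Unirradiated cells would expose it, and you can still set those aside.

The denominator is also a risk. Assuming each western uses a different antibody, band intensities cannot be compared as amounts of protein. They show fractional recovery against each input, but cannot put eight targets on one scale. For costing, yield per cell is probably the more useful number anyway.

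Exposure and transfer differences worry me less, given your unsaturated images and shared reference. RNase I leaves phosphorylated ends that block ligation, but the usual eCLIP dephosphorylation, which I assume you are retaining, deals with that. End labeling counts fragments more than RNA mass, which is acceptable for estimating crosslink numbers. Crosslinked partner proteins could still contribute within the 75 kDa window, so the result describes the whole immunoprecipitate and may overstate the target's own yield.

I would run two irradiated dishes and one unirradiated dish per protein, using the same total antibody, with matched cell numbers and all three on the same gel. Subtract the unirradiated signal over the identical window, scale to your reference, and report UV-dependent signal per million input cells, keeping the westerns as a recovery check. Any protein that barely exceeds its unirradiated lane should enter the costing as having an undetermined yield.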